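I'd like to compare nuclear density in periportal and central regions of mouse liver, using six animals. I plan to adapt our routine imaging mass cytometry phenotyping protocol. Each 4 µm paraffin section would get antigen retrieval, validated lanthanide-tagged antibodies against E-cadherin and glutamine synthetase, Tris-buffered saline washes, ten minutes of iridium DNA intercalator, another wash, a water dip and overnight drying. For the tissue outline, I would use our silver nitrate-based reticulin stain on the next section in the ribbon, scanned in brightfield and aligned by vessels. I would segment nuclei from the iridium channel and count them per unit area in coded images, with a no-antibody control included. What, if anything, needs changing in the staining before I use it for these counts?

The counts depend on nuclei being distinguishable in the iridium channel and assigned to the correct zone, so the question is whether any staining step compromises either requirement.

The silver stain is the first candidate, since a heavy metal deposit could burden the detector and its oxidation steps could damage epitopes or DNA. However, it is applied to the neighbouring section, which is only scanned in brightfield. The ablated section never meets those reagents. The 4 µm offset is also tiny beside a portal-to-central distance of a few hundred micrometres, so vessels should align well. Individual nuclei need not match between sections, because they are counted on only one.

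The next issue is whether the iridium signal will be sufficient. A small molecule diffusing at even 1 µm² per second crosses 4 µm in well under a minute. Binding slows its advance, but ten minutes leaves a good margin, and retrieval improves access to DNA. Counting also requires only contrast against cytoplasm, rather than staining proportional to DNA content. The wash and brief water dip remove free reagent and salts, while drying leaves the bound metal in place. These steps serve the same purpose in routine phenotyping, which also relies on finding nuclei.

Interference from the antibodies is similarly limited. Lanthanide tags extend to mass 176, whereas iridium is read at 191 and 193. An oxide of mass 175 can reach 191, but oxide formation is normally a few percent at most, and the no-antibody control would reveal any contribution. E-cadherin and glutamine synthetase mark periportal and pericentral hepatocytes respectively, so both regions are identified on the counted section itself.

Finally, mouse hepatocyte nuclei are roughly 7 to 12 µm across, giving dozens of pixels per profile at the usual 1 µm sampling. Smaller non-parenchymal nuclei still span several pixels, and a 4 µm section limits overlap. Larger nuclei appear in more sections, so the measurement is nuclear profiles per unit area. That matches the proposed readout and would be true with any stain.

None of these effects calls for a staining change. The protocol can be used as planned for the six animals.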